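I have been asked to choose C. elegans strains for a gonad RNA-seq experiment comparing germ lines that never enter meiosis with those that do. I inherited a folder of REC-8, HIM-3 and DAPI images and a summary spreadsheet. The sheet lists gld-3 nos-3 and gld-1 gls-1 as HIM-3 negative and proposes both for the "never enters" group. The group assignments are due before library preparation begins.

I can't assign gld-1 gls-1 from that column. Losing these RNA regulators can leave HIM-3 undetectable while cells still enter meiosis, so I could be putting meiotic cells into my mitotic reference. First I'll reopen the images and look for a sharp fall in nucleoplasmic REC-8 where crescents begin. Then I'll stain fresh gonads for phospho-SUN-1, REC-8 and DNA. If a zone of labeled nuclear envelopes follows that boundary, the strain leaves the group. I'll keep only strains with nucleoplasmic REC-8 throughout and no meiotic shapes or staining.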